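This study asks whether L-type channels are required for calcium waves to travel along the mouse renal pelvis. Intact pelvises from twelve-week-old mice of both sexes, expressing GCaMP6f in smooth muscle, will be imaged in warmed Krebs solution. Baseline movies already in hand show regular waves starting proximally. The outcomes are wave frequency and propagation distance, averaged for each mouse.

Preparations will receive nicardipine, isradipine, the selective T-type blocker TTA-A2, or time-matched vehicle, with drugs rising tenfold from 1 nM to 10 µM. No conclusion will rest on one compound, because at 1 µM isradipine can erase waves that nicardipine spares. Submicromolar suppression by both will count as support for L-type dependence. Persistence will not establish independence, since Cav1.3 may escape block. Suppression by isradipine but not nicardipine will be reported as isradipine sensitivity, with Cav1.3 block, T-type block, or both as untested explanations. A TTA-A2 effect will support T-type involvement without identifying isradipine's target.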